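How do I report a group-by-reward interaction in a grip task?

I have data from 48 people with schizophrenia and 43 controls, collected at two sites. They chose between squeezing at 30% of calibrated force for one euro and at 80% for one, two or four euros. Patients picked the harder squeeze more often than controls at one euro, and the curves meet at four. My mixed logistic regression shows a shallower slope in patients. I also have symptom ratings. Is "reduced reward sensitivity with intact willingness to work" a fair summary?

Best answer: At one euro, your hard squeeze pays nothing extra, yet patients take it more often. That makes me suspect that some of them chose hard on every single trial.

This pattern can occur in something like a quarter of patients, about triple the control rate. With a proportion p doing it and everyone else choosing hard at rate f, you observe p + (1 − p)f. The low end of the curve rises, and its slope in proportions shrinks by the factor 1 − p. Your curves could even meet at four euros while the other patients fall short there. It is tempting to think that participant random effects take care of this, but they assume a normal distribution, which may suit this subgroup poorly.

Fix the following plan before rerunning anything. Say which analysis is primary and that you added the check after seeing the pooled result.

1. Draw each participant's hard-choice proportions across rewards. Label the always-hard and the always-easy separately.
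2. Give their numbers in each group, with Fisher's exact test.
3. Fit an identical model with them and without them: group, reward, group by reward, age, sex and site, plus participant intercepts and slopes.
4. Show the two fits side by side, with group contrasts and confidence intervals at each amount and for four euros minus one. This table and the counts are the essential results.
5. Allowing for diagnosis, test whether labelled participants differ in symptoms or calibrated force.
6. Run your symptom correlations in both samples.

Dropping always-hard people automatically pulls down the group that had more, so the reduced fit cannot simply replace the full one. If they disagree, report both how common inflexible choosing is and how flexible choosers differ.

I would hold off on "intact willingness", since an undemanding squeeze or a simple decision rule could also produce constant hard choices. Results elsewhere are mixed, and only your individual plots will show whether this happened in your sample.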